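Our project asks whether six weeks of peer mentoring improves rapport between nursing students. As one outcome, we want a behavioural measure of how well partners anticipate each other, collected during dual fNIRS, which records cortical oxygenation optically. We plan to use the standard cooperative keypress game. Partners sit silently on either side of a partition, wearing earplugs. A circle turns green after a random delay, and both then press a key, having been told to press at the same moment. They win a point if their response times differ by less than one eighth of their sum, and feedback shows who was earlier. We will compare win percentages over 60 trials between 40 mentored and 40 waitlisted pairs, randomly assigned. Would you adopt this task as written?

The first quantity needed is the score of two people who ignore each other. With typical reaction times near 300 ms, the winning window is 75 ms either way. If each person has a standard deviation of 45 ms, their difference has one of about 64 ms, so equally fast strangers win roughly 76% of trials without anticipating anything. Results differ between labs, however, on whether real pairs win this easily just by reacting quickly.

A ceiling is therefore possible, but some room remains. Sampling noise is also tolerable, since 60 trials give an error of about six points per pair, or one point per arm before real differences between pairs are added. Leaked sound is an unlikely problem, because reacting to a partner's click would take longer than the window allows.

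The harder question is what raises the score. The random delay prevents prediction of the cue, and the partition hides the partner's preparation. Yet simply concentrating, and cutting individual variability to 30 ms, lifts wins to about 92%. The window also grows with slowness. Partners who settle on a deliberate beat at 600 ms get 150 ms of tolerance and win about 87% even if their variability rises to 70 ms. Slowing pays whenever variability grows less than proportionally.

Feedback might rescue the measure, since it lets partners converge on a common speed. However, a 60 ms mismatch could probably be removed within ten trials or so. Afterwards, feedback mostly reports random fluctuations, and chasing them adds error. Randomisation does not resolve the ambiguity either, because mentoring could itself make partners try harder for each other. A real group difference could thus appear with no change in anticipation, while better anticipation could go undetected.

The task should not be adopted as written for this outcome. That judgement is fairly secure, although deliberate slowing is only a risk. Use joint tapping with gradual, partner-led tempo changes, with each tap audible through earphones, in blocks suited to fNIRS. Score whether the follower's intervals match the leader's current interval better than the preceding one, which separates predicting a partner from merely trailing them.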